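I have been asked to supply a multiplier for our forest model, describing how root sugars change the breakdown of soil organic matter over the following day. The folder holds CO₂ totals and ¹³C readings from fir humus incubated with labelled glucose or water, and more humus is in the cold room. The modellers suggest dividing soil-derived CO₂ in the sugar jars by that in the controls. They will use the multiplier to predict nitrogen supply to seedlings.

That ratio could push their prediction the wrong way. Microbes can burn glucose in place of humus while dismantling humus for nitrogen, so native respiration can drop as gross nitrogen mineralisation rises severalfold. Ammonium concentrations won't settle it, because uptake conceals production.

I need to repeat the incubation with ¹⁵N pool dilution alongside. Matching jars, controls included, will get 99 atom% ¹⁵NH₄Cl at about 3 mg N/kg, well mixed and at equal moisture. I'll extract separate sets with 1 M KCl at 0, 4 and 24 hours, diffuse the ammonium onto acid traps, and measure ammonium-N per soil mass (M) and ¹⁵N atom% excess (E). Over time t:

Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

I'll hand over separate carbon and nitrogen responses, each as glucose minus control. If carbon falls while nitrogen rises, they are decoupled, and one multiplier cannot represent both. Extra ammonium might also come from microbial turnover, so it won't prove faster breakdown. Evidence across soils is thin, which is another reason to measure ours.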